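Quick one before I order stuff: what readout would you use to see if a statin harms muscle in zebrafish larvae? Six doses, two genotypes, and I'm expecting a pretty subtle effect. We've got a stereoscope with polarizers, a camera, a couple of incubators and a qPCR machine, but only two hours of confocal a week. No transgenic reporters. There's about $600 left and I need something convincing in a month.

I'd use quantitative birefringence after a standardized swimming challenge. It's nearly free with your equipment, handles enough larvae for twelve groups, and loading can expose subtle fragility.

- In week one, pilot the doses and challenge. Treat from 3 to 5 dpf, refreshing daily with matched DMSO at 0.1% or less, and stay below doses causing edema or delay. Try two hours in 1% methylcellulose, easing off if controls are injured.
- In weeks two and three, run three clutches with about 20 larvae per genotype and dose, including vehicle. Film touch-evoked escapes before the challenge as a functional check.
- Image anesthetized larvae before and after the challenge between crossed polarizers. Lock the exposure, avoid saturation and rotate each fish to maximum brightness, since angle can swamp a small effect. Measure mean trunk intensity blind in Fiji, and test the genotype by dose interaction, accounting for clutch.
- Use week four and your confocal hours for phalloidin on vehicle and one informative dose.

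Order the statin, methylcellulose, fluorescent phalloidin and any genotyping supplies first. Spend what remains on fbxo32 qPCR as supporting evidence, or on mevalonate for a rescue showing the effect is on target. If you choose simvastatin or lovastatin, check whether you're buying the lactone or active acid.

If birefringence stays flat, make escape distance your main readout, since weakness can precede visible damage.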